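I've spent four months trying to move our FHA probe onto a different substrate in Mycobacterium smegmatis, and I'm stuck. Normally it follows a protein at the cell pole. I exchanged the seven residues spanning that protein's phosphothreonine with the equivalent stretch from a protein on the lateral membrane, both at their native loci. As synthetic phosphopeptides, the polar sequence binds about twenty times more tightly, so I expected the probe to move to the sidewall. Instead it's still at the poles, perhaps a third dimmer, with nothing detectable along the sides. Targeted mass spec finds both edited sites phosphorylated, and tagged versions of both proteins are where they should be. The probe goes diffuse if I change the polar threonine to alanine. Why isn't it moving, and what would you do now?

My best bet is that those seven residues aren't what makes the pole win. The alanine result says the polar phosphothreonine is needed, but peptide affinity ignores the rest of the protein and each site's availability. Two explanations fit, possibly together.

First, the FHA domain may make a second contact with the polar protein, outside the swapped stretch. That would hold it at the pole despite a weaker motif, and the lateral protein would lack it.

Second, densely packed polar sites may capture even a weak binder, especially if the probe is abundant or dimerizes. Near saturation, a twentyfold affinity loss can cost only a third of the signal. Meanwhile, the lateral signal is spread over much more membrane, and mass spec detection could reflect only a few percent phosphorylation. The lateral site may also be buried, and need moving onto a flexible linker.

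I'd first combine the polar alanine with the tight lateral site, using a monomeric fluorophore and low expression, and averaging profiles across the cell width against a binding-dead probe. Sidewall signal means the pole was outcompeting it, but it may well stay diffuse. While building that, titrate the probe in your existing strains. If saturation is responsible, the swapped pole should lose much more signal than the original as expression falls.

Meanwhile, model the domain against both whole phosphorylated proteins in AlphaFold3. Both may dock confidently, so look for contacts unique to the polar protein, including outside the usual binding loops. Mutate those in the substrate, the probe and both. Weaker polar signal from either side supports the contact, provided phosphorylation and protein levels hold and the probe isn't aggregating.

Then compare the two proteins' abundance using the same tag, and estimate phosphorylated fractions by Phos-tag or mass spec with labeled standards. Plenty of phosphorylated lateral protein without recruitment points to occlusion or a missing contact. If FHA domains with different peptide preferences all follow the polar protein, suspect availability.

To retarget, work in the polar alanine background and try transferring any second surface with the motif, or screening other FHA domains. If you mainly need a demonstration, fall back on two or three tandem copies of the tight motif, flexibly linked to the cytoplasmic end of an abundant membrane protein. These are all unproven, so confirm phosphorylation and require any new signal to depend on the kinase and the new threonine.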